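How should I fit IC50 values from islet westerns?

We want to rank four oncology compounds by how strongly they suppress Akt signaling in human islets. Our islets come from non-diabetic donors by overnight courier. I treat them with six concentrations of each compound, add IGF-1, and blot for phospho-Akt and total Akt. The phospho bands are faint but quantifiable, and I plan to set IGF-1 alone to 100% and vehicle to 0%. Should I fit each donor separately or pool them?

Fit donors separately, but first check that your 100% differs from your 0%. Shipped human islets often barely answer IGF-1, even without diabetes, partly because persistent mTOR/S6K1 feedback on IRS proteins disconnects the receptor from Akt. You could be fitting noise, and extra ligand is unlikely to overcome a block below the receptor.

If the two anchors overlap, rebuild the response:

1. Rest the islets overnight in CMRL-1066 with 10% serum and about 5 mM glucose.
2. Treat for 90 minutes with vehicle, 100 ng/mL IGF-1, the mTOR-damping sensitizer MSDC-0160, or both agents.
3. Try 10, 20 and 50 µM sensitizer, keeping the lowest at which the combination clearly beats vehicle and IGF-1 at Thr308 and Ser473. Phospho-S6/total S6 should drop.
4. Titrate your compounds against that combination.

With R as phospho-Akt/total Akt, fit 100 × (R_sample − R_vehicle)/(R_combination − R_vehicle).

Evidence for this rescue is limited and labs disagree, so run the comparison on your own donors. If IGF-1 alone works reproducibly, keep your original scale.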